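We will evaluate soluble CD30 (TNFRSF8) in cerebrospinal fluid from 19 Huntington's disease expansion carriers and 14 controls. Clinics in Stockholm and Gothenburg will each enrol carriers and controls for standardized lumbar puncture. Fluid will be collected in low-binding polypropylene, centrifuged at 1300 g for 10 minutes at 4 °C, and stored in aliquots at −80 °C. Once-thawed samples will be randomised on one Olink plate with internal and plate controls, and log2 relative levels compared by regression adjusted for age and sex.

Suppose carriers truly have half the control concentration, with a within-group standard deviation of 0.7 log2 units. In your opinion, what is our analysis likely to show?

Halving the concentration means a shift of one log2 unit. With groups of 19 and 14 and a standard deviation of 0.7, I get a standard error near 0.25, so the effect is about four standard errors.

Could clinic differences produce that with no real biology? They would need both a large handling effect and lopsided recruitment. Both clinics enrol both groups under one protocol, and even a 0.3 log2 site offset with a 30-point imbalance in group composition contributes only about 0.09. Without a true difference, I'd expect an estimate near zero.

I also consider what Olink detects: amplified DNA formed when two antibodies bind close together. That makes cross-reacting proteins an unlikely source of signal, but background could compress the difference if CD30 is very scarce in this fluid. Absent CD30 would leave both groups at negative-control levels, which the run will reveal. Nothing given suggests that, and a measured spread of 0.7 would fit real biological signal better than a flat floor.

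I expect significantly lower CD30 in carriers, with a coefficient near −1, a 95% interval of roughly −1.5 to −0.5, and p typically around 0.001 or below. Power for this single comparison is roughly 95%, slightly less if age differs substantially between groups.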